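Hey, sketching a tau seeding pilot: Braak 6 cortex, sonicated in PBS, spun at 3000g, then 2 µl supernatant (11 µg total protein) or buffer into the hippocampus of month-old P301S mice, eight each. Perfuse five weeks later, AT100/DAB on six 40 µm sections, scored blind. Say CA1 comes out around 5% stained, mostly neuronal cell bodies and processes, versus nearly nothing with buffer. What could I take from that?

A low-speed supernatant of sonicated Alzheimer's cortex retains small tau aggregates, which can enter neurons and template aggregation of the host's P301S tau. AT100 recognises a phosphorylated epitope closely associated with aggregated tau, and your buffer group shows how little arises from the transgene and needle injury by about nine weeks of age.

The donor tau carries that epitope too, so could you just be staining the inoculum? Tau is only a small fraction of your 11 µg, and it has five weeks to disperse and be degraded. Any remnant should be sparse and concentrated near the needle track. It couldn't plausibly fill cell bodies and processes across 5% of CA1, which takes the neurons' own supply of tau.

So you could conclude that the extract induced substantial tau pathology in host neurons within five weeks, as expected from seeding. That gives you a working model with low background, and you can use the variation between mice to size the main study.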